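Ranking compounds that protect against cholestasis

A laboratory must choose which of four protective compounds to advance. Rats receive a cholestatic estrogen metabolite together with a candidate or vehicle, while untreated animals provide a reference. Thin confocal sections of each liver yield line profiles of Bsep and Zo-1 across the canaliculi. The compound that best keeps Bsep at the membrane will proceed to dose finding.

The ranking depends on where membrane signal is sampled. Scores that include the canalicular center can blur differences between candidates, probably because the center contains lumen in some slices and microvilli in others.

Exclude it, and use profiles with two distinct, balanced Zo-1 peaks. Divide the Bsep summed in 0.5 µm windows centered on those peaks by the Bsep summed in the adjacent outer 0.5 µm plus a deeper 1 µm of cytoplasm on each side. Higher animal means indicate better protection. Because validation is limited, confirm that cholestatic vehicle controls score below untreated rats before ranking.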